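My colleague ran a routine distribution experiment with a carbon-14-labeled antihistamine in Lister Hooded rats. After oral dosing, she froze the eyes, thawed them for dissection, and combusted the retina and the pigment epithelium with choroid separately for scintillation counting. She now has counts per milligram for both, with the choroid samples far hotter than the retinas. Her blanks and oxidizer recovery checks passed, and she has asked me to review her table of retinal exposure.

The counter cannot tell which layer a labeled molecule came from. Thawed retina tends to carry pigment with it, and those hot choroid samples suggest melanin binding. The inflation factor is 1 + f(R − 1), with f the contaminating mass fraction and R the true concentration ratio of pigmented tissue to retina. If R were 300, 1% carryover would quadruple the counts. Her retinal values are best treated as upper bounds.

I recommend repeating the collection with brief fixation. She should take aqueous and vitreous before removing each eye, then give the globe 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature. After removing the anterior segment and vitreous, she can quarter the cup, ease off the stiffened retina, and reject badly speckled pieces. Histology should confirm the separation, since melanin absorbance misses smaller amounts that still matter.

Label loss will probably be modest, although few compounds have been checked. She should count the spent fixative and compare whole posterior cups from fixed and fresh partner eyes. Agreement would still leave redistribution between layers possible.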